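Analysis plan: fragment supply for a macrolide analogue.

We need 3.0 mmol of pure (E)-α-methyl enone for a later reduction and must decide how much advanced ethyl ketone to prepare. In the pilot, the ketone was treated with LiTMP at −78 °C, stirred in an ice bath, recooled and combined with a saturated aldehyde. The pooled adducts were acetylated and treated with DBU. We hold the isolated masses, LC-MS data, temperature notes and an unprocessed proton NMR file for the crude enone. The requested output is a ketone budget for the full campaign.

A budget based on total enone mass could overstate the usable product by about a third. The E and Z isomers have the same mass, and enolizing a complex ethyl ketone above −30 °C, as in the ice bath, can lead to roughly 3:1 E/Z. DBU cannot be trusted to converge on E, and recooling the enolate is no dependable remedy.

**Correct the pilot yield.** Integrate the crude β-vinyl signals. E should lie near δ 6.6, normally downfield of Z. Verify it by an NOE from the α-methyl to the γ-protons. Calculate the E fraction as f = E integral / (E integral + Z integral).

**Run a colder pilot.** This is the change that matters most. Add LiTMP (2 equivalents) dropwise to the ketone, about 0.05 M in THF, at −78 °C. After 30 minutes, warm only to an internal −50 °C for 20 minutes. Return to −78 °C, add aldehyde (1.5 equivalents) and stir for 2 hours. Quench with aqueous bicarbonate, chromatograph and pool the adducts.

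**Finish before judging.** Use acetic anhydride (4 equivalents) and DMAP (5 equivalents) in THF at 0 °C for 30 minutes, then DBU (35 equivalents) in THF overnight at room temperature. Follow each reaction with a pH 7 quench and purification, measuring f before the final column.

**Set the budget.** Ketone required = 3.0 mmol / (combined E and Z yield × f). Assuming a 60% yield, we need about 5 mmol if the product is almost all E, or about 6.7 mmol at f = 0.75, plus an allowance for separation losses.

The 3:1 estimate rests on few substrates and its mechanism is unproven, so the final order will use the values from our own cold pilot.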